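Can losing two things be less damaging than losing one? I've been reading that infected mice can survive poorly without either CD4 or CD8 T cells, yet almost normally without both. The explanation is unknown, although one subset may become harmful alone.

Enhancers offer a clearer case. Mutating DNA sites that keep a repressor in check switches a reporter off, and mutating the repressor's sites as well switches it back on. In both, a partial removal misrepresents how the system copes with a larger one.

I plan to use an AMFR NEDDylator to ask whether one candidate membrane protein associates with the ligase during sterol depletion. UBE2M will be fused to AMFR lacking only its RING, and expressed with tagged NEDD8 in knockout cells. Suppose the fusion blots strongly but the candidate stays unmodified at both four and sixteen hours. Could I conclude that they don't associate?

I would be interpreting a partial removal too, when the parts left in place might be suppressing my readout. My membrane region would correspond to the lone T cell subset or the repressor sites, though only in logic. This AMFR design barely transfers NEDD8 and misses even the known substrate FAF2, for reasons unproven. My negative would say nothing about association.

Short cytosolic fusions do label membrane-anchored FAF2. I'll therefore compare CUE alone and CUE through G2BR with my original, requiring both total conjugates and FAF2 modification above the unfused AMFR baseline. Contacts within the bilayer could still escape detection, but I'll test the candidate only with fusions that meet both requirements.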